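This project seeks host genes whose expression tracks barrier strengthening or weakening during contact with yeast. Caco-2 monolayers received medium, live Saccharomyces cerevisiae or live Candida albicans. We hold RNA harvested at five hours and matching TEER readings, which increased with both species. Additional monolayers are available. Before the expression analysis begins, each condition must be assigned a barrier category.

Barrier categories will come from paracellular flux. The five-hour TEER values will be excluded from classification, since they fall within the roughly six hours when live yeast increase resistance regardless of junction condition. Surface accumulation is a plausible but unconfirmed explanation. Using those values could label genes that accompany damage as strengthening genes.

We will repeat each exposure with apical Lucifer Yellow at 1 mg/mL, measuring basal fluorescence (425/540 nm excitation/emission) at baseline and every hour. A pilot will set an endpoint no earlier than seven hours, allowing dye to accumulate. Relative flux will equal 100 × treated increase from baseline / medium-control increase from baseline.

Conditions whose confidence intervals lie wholly below 100 will be classed as tightened, those wholly above as leaky, and the rest as unresolved. Attributing leakage to junctions will require no excess cell death. Membrane ZO-1 and occludin blots at two, four and six hours will link each category to the time of RNA collection.

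Expression contrasts will use these categories. If no condition lowers flux, we will report no strengthening signature.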